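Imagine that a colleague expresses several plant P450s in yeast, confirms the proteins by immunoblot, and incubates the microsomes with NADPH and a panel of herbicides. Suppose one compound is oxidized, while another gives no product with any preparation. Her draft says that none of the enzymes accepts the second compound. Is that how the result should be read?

She should retest the second herbicide in living cultures before keeping that sentence. Microsomes can miss active plant P450s: pinoxaden and clodinafop can give product only in cultures, while nicosulfuron can do the opposite. Neither her blot nor turnover of another compound validates this negative.

She can feed induced cultures 25 µM herbicide for 24 hours at 30 °C and compare supernatants with an empty-vector control by LC–MS, including an enzyme known to oxidize that herbicide if available. If these are also blank, she should check substrate stability and cell extracts before writing "no activity detected under these conditions."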